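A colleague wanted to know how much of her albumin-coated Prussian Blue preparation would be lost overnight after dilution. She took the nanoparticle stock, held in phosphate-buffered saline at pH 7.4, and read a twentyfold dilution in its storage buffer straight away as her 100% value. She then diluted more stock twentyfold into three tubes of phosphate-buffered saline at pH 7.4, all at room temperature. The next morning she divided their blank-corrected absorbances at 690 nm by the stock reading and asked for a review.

Taking diluted stock as 100% is the usual approach, and it fails when that reference is in water and the samples are in neutral buffer. The pH rise reversibly shifts the band and lowers it by about a fifth within seconds, mimicking decomposition.

Here, however, the stock, reference and samples share one buffer at pH 7.4, so no such step is expected. Her calculation stands. She should report 100 × morning absorbance / reference absorbance for each tube, with no further correction, as an estimate of the material retained since dilution.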